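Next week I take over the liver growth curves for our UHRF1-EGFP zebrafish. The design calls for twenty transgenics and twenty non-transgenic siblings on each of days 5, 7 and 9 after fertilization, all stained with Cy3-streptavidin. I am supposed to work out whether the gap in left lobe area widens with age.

A fading stain would look just like a widening gap. Transgenic livers can turn Cy3-negative by day 7 while siblings stay positive, and my best bet for the cause is waning hepatocyte specialisation. EGFP gives comparable areas on day 5 and still provides an outline on day 7.

It's possible that green also undercounts altered tissue in older fish, so I'll compare both labels with nuclear-counterstain outlines through day 9, switching everyone to anatomy if neither fits. Otherwise I'll draw the whole transgenic curve from EGFP and the sibling curve from Cy3.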